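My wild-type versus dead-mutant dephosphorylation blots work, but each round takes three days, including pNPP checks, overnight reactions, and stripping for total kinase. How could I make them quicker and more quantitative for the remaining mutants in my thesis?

Switch to two-colour fluorescent blots, probing phospho and total kinase together with antibodies from different species. That eliminates stripping and gives a ratio within each lane. Check once that both signals are linear and the antibodies don't compete.

Replace the overnight reaction with 0, 5, 15, 30 and 60 minute samples at 30°C, stopped in SDS buffer. Titrate wild type to remove about half the signal in 15 minutes, then report mutant rates relative to it from three independent runs. Overnight endpoints can make weak mutants look normal.

Run pNPP once per preparation, and freeze single-use aliquots of enzymes and one batch of phosphorylated kinase. A round should then take about a day. Keep pNPP-negative mutants on the blots, since some may still dephosphorylate the kinase. Call them dead only if they match a no-enzyme control after two hours with ample enzyme.

Without a fluorescent imager, run duplicate gels. For dozens of mutants, use dot blots if your antibodies are clean.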